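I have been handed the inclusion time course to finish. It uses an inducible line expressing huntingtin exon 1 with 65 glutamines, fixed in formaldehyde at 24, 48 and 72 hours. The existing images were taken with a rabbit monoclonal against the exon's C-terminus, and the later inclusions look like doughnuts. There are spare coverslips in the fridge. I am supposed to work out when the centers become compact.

Before anything else, I need to co-stain the spares with our rabbit clone and a mouse antibody against the pure proline repeats, skipping retrieval and including parental cells. Doughnuts depend on the clone, so I cannot use them to time compaction. I will trace both channels across each center and count inclusions seen in either. If the mouse antibody fills the holes, IgG can evidently enter, and I will report differing epitope availability between edge and middle. If several clones all leave holes, I still cannot distinguish poor penetration from hidden or lost epitopes.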